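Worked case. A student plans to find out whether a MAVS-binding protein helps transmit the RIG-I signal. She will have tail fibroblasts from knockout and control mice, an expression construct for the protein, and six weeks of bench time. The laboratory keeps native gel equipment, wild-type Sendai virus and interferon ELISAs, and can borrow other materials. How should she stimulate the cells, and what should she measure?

A binding partner may be a helper with only a partial role, and the handiest stimulus is one that also acts against the pathway under test. Whether a helper's absence shows can depend on both the stimulus and the output chosen. One possible reason is that a route already inhibited in controls has little left to lose.

Sendai carries two such inhibitors, C and V. Whether they act this way is unresolved, but the wild-type virus does hide the partial interferon defect of TRAF6-deficient fibroblasts. This single precedent is enough to warn that the student's protein could be dismissed in error.

Because abundant, equal interferon with wild-type Sendai cannot exclude a contribution, she should vary stimulus and readout from the outset. The stimuli are wild-type and established C- or V-deficient Sendai, matched for dose and time, Newcastle disease virus, and transfected in vitro-transcribed double-stranded RNA. The readouts are IFNα, IFNβ, IL-6, NF-κB DNA binding, IRF3 dimers and IRF7 phosphorylation. Resting fibroblasts have little IRF7, so she should express it equally in both genotypes. Stimulation degrades it, so each phospho-IRF7 value is divided by total IRF7 at time zero. If a defect emerges, she should introduce her construct and test for rescue with the same stimulus.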